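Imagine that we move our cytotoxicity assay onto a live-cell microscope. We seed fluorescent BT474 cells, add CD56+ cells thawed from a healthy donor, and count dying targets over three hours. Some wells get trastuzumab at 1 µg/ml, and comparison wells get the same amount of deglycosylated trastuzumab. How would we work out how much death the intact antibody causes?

Notice that we are pairing primary effectors with a high dose on HER2-rich targets. With these cells, one deglycosylated trastuzumab preparation is known to trigger killing, so watch for that under the microscope too. Subtract those deaths and you undercount what intact trastuzumab does. Instead, film effectors and targets without antibody, and subtract their percentage of dead targets at each time point. Then titrate both antibodies in about three donors. Call the deglycosylated lot negative only at doses where it tracks that baseline while intact trastuzumab kills.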